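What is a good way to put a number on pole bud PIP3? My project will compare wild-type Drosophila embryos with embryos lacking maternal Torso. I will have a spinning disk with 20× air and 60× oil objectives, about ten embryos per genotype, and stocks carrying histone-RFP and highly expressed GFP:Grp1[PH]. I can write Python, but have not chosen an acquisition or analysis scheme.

Best answer: Start by asking what a sensor does when there is lots of it and little to detect. It need not become evenly distributed. Secondary binding or the shape of the membrane may keep a region bright, concealing a real loss.

Your mutants present this difficulty. Both poles stay bright and the signal seems to expand, perhaps because the sensor takes up with other lipids. Comparing pole with trunk could erase the decrease or reverse its sign. Also, Germ cell-less already degrades Torso in wild-type buds, leaving little signal to lose. The difference is detectable at cycle 10 metaphase, but don't count on it 150 seconds sooner.

You therefore need bud-by-bud ratios on a mitotic clock. Glue embryos posterior end down and use the 60× lens for 20 µm stacks, in 1 µm steps, every 30 seconds. Segment buds and nuclei in three dimensions. Cytoplasm is the eroded bud minus its nucleus, and membrane is the dilated bud minus the eroded one, keeping pixels above 105% of mean perinuclear cytoplasm. Divide mean raw membrane intensity by mean raw cytoplasmic intensity, then average per embryo. Plot the 300 seconds through metaphase, and compare embryos at metaphase with a prespecified Mann–Whitney test.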